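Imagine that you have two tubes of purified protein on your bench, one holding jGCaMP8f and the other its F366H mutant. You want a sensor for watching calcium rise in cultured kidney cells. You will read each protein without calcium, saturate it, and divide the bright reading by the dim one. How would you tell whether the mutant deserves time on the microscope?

Take both readings with 2 mM MgCl₂ present, because your cells contain magnesium too. It lights up calcium-free jGCaMP8f without raising the maximum, and about three quarters of the range disappears. F366H loses much less. Leave magnesium out, and you might dismiss the mutant as barely better.

Does that explain its advantage in cells? Possibly, though affinity, resting activation or pH sensitivity might instead. The advantage also varies with cell type. So let the magnesium buffer give you your shortlist, and let imaging in your own cells pick the sensor.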